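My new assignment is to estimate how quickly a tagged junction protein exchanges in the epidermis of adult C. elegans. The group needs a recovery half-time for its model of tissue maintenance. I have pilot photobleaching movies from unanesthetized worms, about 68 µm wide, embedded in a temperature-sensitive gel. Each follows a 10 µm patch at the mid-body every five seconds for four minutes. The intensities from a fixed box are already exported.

I cannot fit these yet, because unbleached tissue entering the box would mimic recovery. Adults in 30% Pluronic F127 move about 120 µm per five seconds, and 40 µm spacers still allow around 24 µm. If landmarks shift, I will remount in cold 30% F127 with 30 µm beads, pressing the coverslip onto them. Roughly halving body thickness should leave 1–2 µm, which I can register, and is well tolerated for ten minutes. Since labs' results disagree, I will verify stillness by time-lapse and check released worms against unmounted ones.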